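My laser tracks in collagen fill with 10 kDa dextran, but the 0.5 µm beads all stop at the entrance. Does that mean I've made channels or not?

Probably not open ones yet. A 10 kDa dextran is only a few nanometres across and diffuses through intact collagen, so it will also fill a track of loosened or partly cut matrix. Beads travelling from end to end are the better evidence.

Most likely, collagen or debris remains in the tracks or across their mouths. Recut with two or three passes at 1 to 2 µm z-spacing, extending about 20 µm beyond both gel faces, then flush. If you cast and cut on the same day, though, keep the gel hydrated until it is about 24 hours old before recutting. Tracks in freshly set collagen can close as the laser's bubbles collapse, probably because the gel is still weak. Next is a lack of flow, since beads diffuse far more slowly than dextran. Make sure each track has an outlet and raise the inlet level by 5 to 10 mm. Finally, the beads may be sticking or clumping, so sonicate them and block with 1% BSA, or use PEG-coated ones.

To tell these apart, watch an entrance with the pressure applied. Beads that are drawn in and pile up suggest a porous plug, beads that only jiggle mean no flow, and beads coating the whole gel face are sticky. A reflectance or second harmonic z-stack will show any remaining fibres or a collapsed lumen.

On your next chip, add one 25 to 30 µm channel as a positive control. If beads cross that but not the others, increase the dose or width of the narrow tracks.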